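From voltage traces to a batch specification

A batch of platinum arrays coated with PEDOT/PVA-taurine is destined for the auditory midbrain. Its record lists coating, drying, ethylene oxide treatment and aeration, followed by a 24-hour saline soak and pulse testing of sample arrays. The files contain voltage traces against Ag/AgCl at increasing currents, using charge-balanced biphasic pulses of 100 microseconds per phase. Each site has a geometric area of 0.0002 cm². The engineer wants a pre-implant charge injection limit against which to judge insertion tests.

The usual approach is to calculate the limit from the bench traces and adopt it as the baseline. Its flaw appears when the traces predate drying and ethylene oxide treatment, which probably lower this coating's limit even if charge storage capacity seems unaffected. In this record, pulse testing follows sterilisation and soaking. Any such loss is already in the traces, so the usual calculation stands.

1. Begin with what produces a trace. When a current I switches on, resistance in the solution and leads causes an almost immediate step, the access voltage Va. Further voltage develops as charge passes into the electrode interface.

2. The voltage ending the cathodic phase, Vend, contains both contributions. Only the interfacial part drives electrode reactions, so the relevant polarisation is E = Vend − Va, with signs retained.

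3. Larger currents push E more negative. The conventional cathodic boundary, set to avoid reducing water, is −0.6 V against Ag/AgCl. Read from each site's series the current Ilim at which E reaches that boundary.

4. A constant current flowing for a time t delivers a charge of Ilim × t. Dividing by geometric area A gives the limit, Ilim × t / A. With these dimensions, every 100 microamperes of limiting current corresponds to 50 microcoulombs per square centimetre.

5. Sites on one array share a manufacturing history, so average them first. Use the mean and spread of the array averages to set the expected value and tolerance.

6. Apply that baseline to test arrays inserted into 0.6% agarose at 2–6 mm/s, measured both in the gel and after removal. Examine the coating too, since traces can miss detachment.

The engineer can thus specify the batch from the existing files, with no deduction for processing and no extra sterilisation experiment. As with any saline value, polarisation must still be confirmed after implantation at the intended pulse width.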